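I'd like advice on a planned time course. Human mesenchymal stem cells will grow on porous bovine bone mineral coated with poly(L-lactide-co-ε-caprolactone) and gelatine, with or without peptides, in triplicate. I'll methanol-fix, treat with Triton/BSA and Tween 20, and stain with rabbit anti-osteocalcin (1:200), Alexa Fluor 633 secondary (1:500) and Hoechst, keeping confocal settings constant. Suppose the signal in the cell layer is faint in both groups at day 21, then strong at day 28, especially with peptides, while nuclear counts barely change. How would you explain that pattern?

Immunofluorescence was developed largely on thin specimens on glass, and it assumes a support that is dark, binds little protein and contains no antigen. Coated bovine bone guarantees none of these, so the question is whether the support could produce this particular pattern.

The scaffold could fluoresce or bind the secondary antibody. However, autofluorescence from bone and gelatine is much weaker in the far red than in the blue and green. To explain the result, background would have to rise sharply within one week, appear in the cell layer and favour the peptide group. Essentially the same material is present at day 21, when the signal is faint at identical settings, so its contribution is probably small.

Bone mineral also binds osteocalcin, and a cross-reactive antibody could detect bovine protein left in the graft or adsorbed from serum. Residual protein should already be visible at day 21, while adsorption should build gradually and outline the mineral surfaces. Neither fits an abrupt, late rise among the cells. Cell-free scaffolds kept in medium for 28 days, together with secondary-only samples, would confirm this.

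The likeliest explanation is therefore osteoblastic maturation. Osteocalcin is a late marker associated with matrix mineralisation, and a rise between the third and fourth weeks is reasonable for human mesenchymal stem cells. Stable nuclear counts fit cells that have slowed their proliferation and are differentiating, so the stronger signal reflects more osteocalcin accumulated per cell. The peptides appear to enhance or advance this maturation, although these two time points cannot distinguish an earlier onset from a higher final level. Background-subtracted intensity in the cell layer per nucleus, measured at matched depths, is a suitable way to report it.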